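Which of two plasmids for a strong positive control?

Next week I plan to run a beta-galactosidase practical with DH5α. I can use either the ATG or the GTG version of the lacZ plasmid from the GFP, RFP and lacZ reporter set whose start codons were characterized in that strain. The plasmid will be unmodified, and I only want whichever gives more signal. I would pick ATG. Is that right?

Yes, use ATG. It gives more signal than GTG in that lacZ plasmid in DH5α, as it does in the companion GFP and RFP plasmids.

People get into trouble when they carry a number from one gene over to another. GTG's strength as a fraction of ATG varies between those reporters, and unusual starts can jump in rank. A CAA start leaves GFP dark, while in lacZ it does better than GTG, although the upstream parts are the same. If you wanted a particular fraction of full expression from a new gene, you would have to measure candidate codons on that gene, or randomize its start and screen.

You are using the characterized plasmid, unchanged, in the same strain, and you are asking only which of two canonical starts is stronger. That order holds across all three reporters. The size of the gap doesn't affect your choice, so extra constructs would tell you nothing you need.

Streak out the ATG version, grow it as usual, and give it to the class as the positive control.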